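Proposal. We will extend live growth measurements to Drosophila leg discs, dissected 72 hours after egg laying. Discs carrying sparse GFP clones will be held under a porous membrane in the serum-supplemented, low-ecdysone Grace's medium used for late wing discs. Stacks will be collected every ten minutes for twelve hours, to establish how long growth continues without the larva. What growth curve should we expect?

Review. The duration being measured may belong to the culture conditions as much as to the organ, since those conditions were worked out on older material. A living host continually rids its tissues of compounds that restrain division. Over hours without that service, an explant may slow down while keeping a perfectly normal shape.

Young wing discs can do poorly in this medium, probably because of extracellular adenosine, which the larva controls with secreted deaminases. Leg discs of the same age lose the same protection, so I suspect that the curve will flatten early and understate how long they can grow. This is an extrapolation, and even for wing discs the evidence is qualitative. Still, the proposal risks presenting an avoidable arrest as a developmental one.

Please add a pilot in which sibling leg discs receive adenosine deaminase or vehicle from dissection onward. Start at the wing disc dose of 8.3 ng/ml, and be ready to titrate. Plot volume growth hour by hour, count late mitoses, and include unimaged discs as a check on illumination. If my suspicion is right, treated discs should grow for longer, and the enzyme should then go into the main experiment. Make this comparison before attributing any plateau to missing insulin or an intrinsic limit.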